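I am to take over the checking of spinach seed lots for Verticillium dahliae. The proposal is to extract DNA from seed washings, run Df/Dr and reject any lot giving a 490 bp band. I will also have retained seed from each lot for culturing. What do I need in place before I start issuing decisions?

I must back each rejection with ITS sequence from a purified seed isolate, placed among trusted references in a tree rooted on Gibellulopsis nigrescens NR_149327. That fungus can give the same Df/Dr band, and the tree tells the genera apart. The evidence concerns pure cultures in one laboratory, so for my washings it is only a possibility. Running known G. nigrescens DNA alongside will check my conditions. Even if that lane stays blank, rejection has real consequences. I'll use bands to choose lots for plating, and decide after sequencing.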